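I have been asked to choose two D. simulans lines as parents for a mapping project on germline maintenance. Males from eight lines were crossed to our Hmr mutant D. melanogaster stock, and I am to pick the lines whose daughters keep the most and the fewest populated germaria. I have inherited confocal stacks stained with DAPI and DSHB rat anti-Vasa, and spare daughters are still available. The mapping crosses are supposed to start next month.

A quick ranking from these stacks could put a line with plenty of germ cells at the bottom, and we would spend months mapping the wrong trait. The rat monoclonal cannot see simulans Vasa. In such hybrids, that is the only Vasa found from the germarium through stage 3, with the melanogaster protein arriving afterward. For now, a dark tip tells me only that melanogaster Vasa is undetectable, however bright the large chambers behind it are. I need to stain again before choosing.

First, and above all, I need an antibody that works on both species. I will try a rabbit polyclonal, starting at 1:500 after 30 minutes in 3.7% formaldehyde. Polyclonals vary, so I must see labeled germaria in pure melanogaster and pure simulans before trusting it.

Second, I will choose laser power and gain on hybrid germaria. The simulans protein may be several times scarcer in hybrid ovaries, and settings taken from a bright control could hide it.

Third, I will include the monoclonal in a separate channel for every cross. Support for the delay is thin and its cause is unknown, so I cannot assume that the error is equal across lines. My estimated miss rate will be the number of germaria positive with the polyclonal but negative with the monoclonal, divided by all those positive with the polyclonal.

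Fourth, I will check the remaining blanks using Traffic jam for somatic cells and alpha-spectrin for round spectrosomes and branched fusomes. I expect many to be truly empty. To call anything a stem cell, I will require both a spectrosome and a position in the niche, because differentiating cells can sit at the tip.

Last, I will tabulate occupied over total scored germaria for each line, selecting ovaries by one rule and recording that rule and the antibody. I will pick the mapping parents from that table.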